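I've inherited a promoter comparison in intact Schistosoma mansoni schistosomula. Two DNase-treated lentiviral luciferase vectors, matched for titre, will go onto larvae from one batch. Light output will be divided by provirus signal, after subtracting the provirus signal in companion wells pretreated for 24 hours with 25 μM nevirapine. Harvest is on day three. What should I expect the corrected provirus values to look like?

Unequal vector doses would be most people's first concern, but the titres are matched.

The subtraction bothers me more. It defines background as whatever survives an inhibitor, in a living animal where nobody has shown that the inhibitor works. If a blocker doesn't act, the supposed blank contains the real signal, and subtracting it removes the thing being measured.

My blank is the nevirapine wells. In intact schistosomula they are likely to read about as high as untreated wells, sometimes higher, even with integration. The larvae might keep the drug out or export it, but nobody knows, and the evidence is too thin to exclude slight inhibition. So I expect corrected values scattered around zero, some negative. Dividing light output by those could make either promoter win. AZT is no dependable substitute.

I'll drop that subtraction. Each vector gets a matched control dose held at 65°C for two hours, which should leave early and late cDNA near background at 24–48 hours. For relative provirus, I'll preamplify between vector and host retrotransposons with two anchor sets, then divide preamplified copies by copies in equally diluted, unamplified DNA. Active vector should clearly beat heated vector. Before ranking the promoters, I'll also sequence vector–genome junctions for both constructs, and I won't label the total signal as intact provirus.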